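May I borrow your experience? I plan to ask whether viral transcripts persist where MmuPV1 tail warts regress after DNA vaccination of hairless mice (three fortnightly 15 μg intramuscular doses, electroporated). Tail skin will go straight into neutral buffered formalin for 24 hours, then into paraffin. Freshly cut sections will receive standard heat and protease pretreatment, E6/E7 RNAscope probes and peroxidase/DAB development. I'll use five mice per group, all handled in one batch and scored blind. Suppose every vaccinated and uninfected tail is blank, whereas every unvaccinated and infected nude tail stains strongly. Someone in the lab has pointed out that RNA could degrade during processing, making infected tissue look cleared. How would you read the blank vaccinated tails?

The DAB deposit forms where paired probes bind adjacent stretches of accessible E6/E7 sequence and assemble an amplifier carrying peroxidase. A blank therefore means that the target was absent, destroyed or outside the section. Endogenous peroxidase and pigment could mimic a positive, but the blank uninfected tails exclude these as explanations for the staining.

If vaccination had left viral transcription untouched, vaccinated tails should stain like unvaccinated ones. For degradation to hide this, it would have to erase an abundant target in all five vaccinated tails while sparing every infected control in the same batch. Immediate fixation for 24 hours and freshly cut sections suit this assay, which also tolerates partly fragmented RNA. The probes can pick up some viral DNA in productive warts, so the positives are not a perfect test of RNA quality. However, that contribution is nuclear, and cytoplasmic staining in those controls would show that RNA survived. A housekeeping probe such as Ppib could document this for each block, but nothing here makes degradation a likely explanation.

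Sampling sets a more realistic limit, because a regressed wart leaves little to aim at and a thin section can miss a small focus. Provided the sections pass through the inoculated sites, however, substantial persistent transcription is unlikely to be missed in all five animals.

The blank tails are best read as a real loss of detectable E6/E7 transcripts from the sampled skin after vaccination, consistent with clearance of active infection. That conclusion does not extend to elimination of every viral genome, since silent or very low-level infection could also appear blank.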